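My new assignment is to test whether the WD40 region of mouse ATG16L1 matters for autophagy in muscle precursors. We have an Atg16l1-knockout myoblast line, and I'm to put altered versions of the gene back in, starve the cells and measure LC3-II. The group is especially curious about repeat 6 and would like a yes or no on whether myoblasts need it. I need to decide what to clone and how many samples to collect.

The natural first move is to delete repeat 6 alone and blot one starved sample. That could give me a confident wrong answer. In human HeLa knockouts carrying tagged ATG16L1, a single-repeat deletion essentially abolishes canonical lipidation, while deleting the whole domain leaves it working. The larger deletion has its own costs there: induction comes hours late and basal protein turnover drops. Labs don't all get the same results, and for mouse myoblasts I should assume neither outcome and check directly.

That means three stable lines, carrying full-length protein, the repeat 6 deletion and the whole-domain deletion, with parental and knockout myoblasts alongside. I'll blot ATG16L1 to compare expression. I'll follow LC3-II and p62 through 0, 1, 3, 6, 9 and 12 hours of EBSS, so that slow doesn't get mistaken for dead. For the resting state, I'll assess flux with 0.5 μM bafilomycin for 3 hours and turnover by azidohomoalanine pulse-chase.

I'm ordering all three constructs today. If the domainless line lipidates, I'll tell the group that lipidation can proceed without repeat 6, however badly the single deletion performs.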